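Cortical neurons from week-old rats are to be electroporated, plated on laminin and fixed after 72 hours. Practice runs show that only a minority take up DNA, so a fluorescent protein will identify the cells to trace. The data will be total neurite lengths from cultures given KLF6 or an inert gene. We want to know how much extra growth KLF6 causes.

Let C be mean control length and D the gain from fully active KLF6. Suppose a fraction p of fluorescent neurons express the test construct, which retains a fraction a of that gain. The measured mean is

L = (1 − p)C + p(C + aD), so L − C = paD.

The design should therefore maximize the product pa. KLF6-2A-mCherry brings p close to one, but a can fall to about a third, even though the related VP16-KLF7 works in that arrangement. Tracing more cells cannot restore the lost effect.

Untagged KLF6 has a = 1 by definition. With a separate reporter supplied as the minority plasmid, p can exceed 0.9, preserving about nine tenths of D or more.

Accordingly, co-transfect four parts CMV-KLF6, stop codon intact, with one part EGFP plasmid. Substitute EBFP for KLF6 in controls, keeping total DNA equal, and estimate p by KLF6 immunostaining.

The value of a for 2A rests on limited evidence. To estimate it yourself, run both designs together and calculate (linked − control)/(untagged − control) from mean lengths.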